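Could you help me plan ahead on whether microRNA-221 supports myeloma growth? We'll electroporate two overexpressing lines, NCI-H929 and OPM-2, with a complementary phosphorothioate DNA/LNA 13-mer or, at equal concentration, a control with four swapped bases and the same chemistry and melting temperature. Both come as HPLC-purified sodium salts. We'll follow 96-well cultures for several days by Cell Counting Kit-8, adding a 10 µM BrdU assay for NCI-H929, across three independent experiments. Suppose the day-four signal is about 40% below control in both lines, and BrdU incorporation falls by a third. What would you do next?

Let's walk through everything that touches these cells. Electroporation kills some, and phosphorothioate/LNA oligos can bind proteins and slow growth regardless of their target. But both arms get the same pulse, chemistry and concentration, and purified sodium salts leave little concern about toxic counterions or synthesis residues. To explain a 40% gap, the four changed bases would have to produce substantial sequence-specific toxicity in both lines. That is possible, but less likely than inhibition of an abundant, fully complementary microRNA.

Next we look at the readouts. CCK-8 reports reducing activity, so lower metabolism per cell could resemble fewer cells. Any mercaptoethanol in the NCI-H929 medium can also add background, but that is shared, comes out with medium blanks, and would otherwise shrink the percentage difference. BrdU can perturb cells over long exposures, but a 10 µM pulse is ordinary, and we spin down these suspension cells before washing in both arms. Since BrdU falls too, through unrelated detection chemistry, a dye artifact is a poor explanation. If we measure BrdU per well, though, its fall can reflect fewer cells as well as less DNA synthesis per cell.

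So we'd take the result as good evidence that miR-221 supports growth in these lines, and move on to mechanism. At about 24 to 72 hours, we'd look for derepression of a miR-221 reporter and increased p27, with p57, PTEN and PUMA as further candidates. Those are more informative than microRNA qPCR alone, which carried-over LNA can disturb. Alongside, we'd run viable counts, BrdU with DNA content by flow, and annexin V to separate arrest from death, expecting more p27 and fewer cells in S phase. Then we'd test whether p27 knockdown blunts the effect and whether a line with little miR-221 is spared, before advancing to stromal coculture or xenografts.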